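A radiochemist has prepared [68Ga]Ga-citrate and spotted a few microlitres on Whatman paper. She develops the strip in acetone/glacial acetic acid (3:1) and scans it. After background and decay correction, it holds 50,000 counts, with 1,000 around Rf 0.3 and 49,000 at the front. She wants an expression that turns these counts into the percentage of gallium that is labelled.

Counts follow activity. If a fraction f is free, and a share m of that travels with the product, front/total = (1 − f) + fm.

On paper in aqueous acetate, free gallium can split between Rf 0.2 and 0.95, making fm a hidden excess. That calls for iTLC-SG, plus an acid-citrate-dextrose strip for colloid. Laboratories differ on this splitting, so check any system with generator eluate.

Her solvent, however, is acetone/acetic acid, which leaves free gallium near 0.3. Thus m is effectively zero, and the ordinary ratio holds: 100 × 49,000/50,000 = 98%.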